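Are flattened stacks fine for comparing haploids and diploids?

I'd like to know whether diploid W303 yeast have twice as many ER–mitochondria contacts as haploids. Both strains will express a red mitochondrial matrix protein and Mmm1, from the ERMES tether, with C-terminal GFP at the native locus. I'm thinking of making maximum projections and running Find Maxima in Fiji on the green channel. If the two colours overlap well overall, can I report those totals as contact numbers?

Go back to the slices and judge the spots individually. In W303, roughly a quarter of cells with C-terminally tagged Mmm1 have spots that sit clear of mitochondria and lack detectable ERMES partners. Good overall overlap can conceal that minority, and flattening can place a spot on a mitochondrion that actually lies below it.

Don't assume that the error is equal at both ploidies. For each strain, take full-depth stacks of about 100 live cells at 0.2–0.3 µm intervals, with enough red signal to reveal small mitochondria. A spot bordering a mitochondrion counts as associated, since ERMES is on the surface. If practically every spot is associated in both strains, keep your reporter.

Otherwise, switch to Mdm12 or Mdm34, tagged C-terminally at the native locus, and repeat the inspection. If Mmm1 is indispensable, the first thing to try is counting only spots on mitochondria, preferably confirmed with a second tagged subunit. Dim true contacts could be lost that way, so publish the fractions of spots excluded and cells affected. Then calculate your diploid-to-haploid ratio from the checked counts.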